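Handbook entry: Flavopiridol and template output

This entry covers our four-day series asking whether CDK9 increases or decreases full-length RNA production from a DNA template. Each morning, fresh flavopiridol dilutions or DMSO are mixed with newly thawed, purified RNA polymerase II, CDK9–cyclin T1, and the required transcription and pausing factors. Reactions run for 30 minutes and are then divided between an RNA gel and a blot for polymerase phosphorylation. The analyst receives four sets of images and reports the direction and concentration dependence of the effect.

These images come from separate, brief reactions, each containing a fixed amount of kinase. The full-length band records the RNA completed before the reaction was stopped, and the four days are simply four repeats.

Living cells and larvae kept in inhibitor need more caution. Their target phosphorylation can recover despite daily dosing, and their transcripts can rebound even without that recovery, so they must be sampled early as well as at harvest. A mixture of purified proteins cannot make more kinase or mount a compensatory gene response. Use the standard endpoint analysis.

1. Inspect the controls first. The DMSO reaction should give a clear product within the assay's linear range, and a reaction without template should give none. Otherwise, band intensity will not reliably measure output.
2. Measure each full-length band on an unsaturated image and subtract local background. Saturation would compress the differences between concentrations.
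3. Divide by the recovery control in the same lane, so that RNA lost during extraction is not counted as inhibition.
4. Calculate percentage output as 100 × corrected treated signal ÷ corrected DMSO signal. Use the control from the same day, because thawed aliquots vary in activity.
5. Normalise the phosphorylation signal to total polymerase and compare it with DMSO. This confirms that the compound inhibited the kinase in those tubes.
6. Plot output against the logarithm of concentration. If both plateaus are covered, fit a four-parameter logistic curve for each day and summarise the midpoints. Record the ATP and enzyme concentrations, since both can affect apparent potency.
7. Report the direction as observed. If full-length RNA falls along with phosphorylation, conclude that CDK9 activity promotes its production under these conditions.

Keep the conclusion to the reconstituted system, because a purified template lacks much of the regulation that acts on a gene in a cell.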